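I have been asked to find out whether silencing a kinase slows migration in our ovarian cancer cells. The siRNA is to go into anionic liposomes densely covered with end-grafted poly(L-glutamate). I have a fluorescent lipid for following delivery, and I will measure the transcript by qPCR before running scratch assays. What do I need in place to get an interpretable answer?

The dense end-grafting catches my eye. There is an ovarian cancer line in which it leaves liposomes with about a tenth of their bare association, whereas the same polymer laid over poly(L-arginine) gives about ten times bare. If our cells behave likewise, unchanged migration might only mean that little siRNA arrived. I can't condemn all grafts, since anchored hyaluronan improves liposome uptake in CD44-rich liver cancer cells, so I need our own comparison.

I'll prepare bare and grafted liposomes, plus a batch coated with poly(L-arginine) and then 100-residue poly(L-glutamate). Each goes on at 1 µg/mL lipid for 4 hours. Then I'll wash, read fluorescence, take off background using untreated cells and dosed cell-free wells, and divide by particle brightness.

That signal includes particles stuck outside, and siRNA must reach the cytosol. Layered particles tend to linger on the surface, although saturating doses or cores near 20 nm let more enter. I still need qPCR to choose the carrier.

I have no special need for the graft, so I'll drop it if it associates poorly, test knockdown with bare and layered carriers, and start migration assays only with one that silences.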